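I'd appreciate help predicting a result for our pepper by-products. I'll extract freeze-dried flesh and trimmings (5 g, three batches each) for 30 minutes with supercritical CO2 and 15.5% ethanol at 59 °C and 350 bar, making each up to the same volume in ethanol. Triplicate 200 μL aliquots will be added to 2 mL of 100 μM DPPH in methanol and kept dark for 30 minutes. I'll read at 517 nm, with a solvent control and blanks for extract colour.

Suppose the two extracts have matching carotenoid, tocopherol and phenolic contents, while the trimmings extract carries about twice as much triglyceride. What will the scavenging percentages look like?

Your methanol is unbuffered, and acidity affects how quickly phenolics reduce DPPH. To skew this comparison, though, one extract would have to bring in appreciably more acid or base. Both undergo the same extraction and roughly elevenfold dilution into the same reagent, and the component that differs, triglyceride, is neutral, so there is little reason to expect a shift between them.

Triglyceride also has negligible DPPH scavenging activity over 30 minutes. The response comes from the phenolics, tocopherols and, to a lesser extent, carotenoids, which match in your equal final volumes. After colour correction, flesh and trimmings should give about the same scavenging percentage, within batch-to-batch scatter.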